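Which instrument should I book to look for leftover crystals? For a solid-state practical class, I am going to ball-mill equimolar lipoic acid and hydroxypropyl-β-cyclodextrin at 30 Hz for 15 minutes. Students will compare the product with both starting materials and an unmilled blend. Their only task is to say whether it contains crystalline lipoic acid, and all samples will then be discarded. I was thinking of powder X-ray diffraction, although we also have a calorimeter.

Book the diffractometer. Powder diffraction is the right way to find residual drug crystals, and calorimetry can miss them.

There is a known difficulty with this preparation when people go on to dose with it. The milled powder can contain roughly a third less lipoic acid than its recipe implies, despite looking like a successful complex. For that purpose, one would spray-dry and check the content by HPLC. Your students are only asking whether crystals are present, and the samples go in the waste afterward, so nothing in the exercise depends on nominal loading.

Run pure lipoic acid to locate its reflections and the cyclodextrin to show the broad amorphous background. Use the unmilled blend to show how crystalline drug appears in the mixture, then scan the milled sample with the same settings. Sharp peaks at the drug's positions indicate remaining crystals. If there are none, students should write that no crystalline lipoic acid was detected. That answers the question you are setting, so run the practical as you planned.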